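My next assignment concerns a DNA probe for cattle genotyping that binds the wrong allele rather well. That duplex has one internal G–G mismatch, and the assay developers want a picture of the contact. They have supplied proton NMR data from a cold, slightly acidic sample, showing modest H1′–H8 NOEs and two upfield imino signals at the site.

Drawing two anti bases with two bonded iminos would overread this. Exchange between syn–anti and anti–syn Hoogsteen forms can wash out the strong syn NOE, and one visible imino may simply be exposed. I'll adopt that model provisionally.

To check it, I'll put N1-methyl-2′-deoxyguanosine at the probe's mismatch position, selecting one form, and look for its C8 approximately 4 ppm downfield of helical anti values. The exposed imino should drop out with the others almost undisturbed. Trapping evidence is sparse and comes from acidic samples, so I'll repeat the carbon measurement in assay buffer.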